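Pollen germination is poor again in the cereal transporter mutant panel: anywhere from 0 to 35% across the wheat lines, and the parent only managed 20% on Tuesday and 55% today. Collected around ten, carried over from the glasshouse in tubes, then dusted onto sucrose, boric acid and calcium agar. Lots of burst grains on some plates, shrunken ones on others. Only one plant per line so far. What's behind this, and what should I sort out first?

Most of this is probably pollen handling and plate conditions. Wheat pollen loses viability within minutes of shedding, and a parent that swings from 20 to 55% means you can't yet rank the mutants.

Sort out the transport first. Bring whole plants, or cut ears standing in water, to the bench, and shake anthers that are just dehiscing straight onto the medium. Choose by flowering stage, since ten o'clock will catch different lines at different points. Shrunken grains have usually dried out in transit, although some may have aborted in the anther.

Next comes the medium. Bursting usually means too little osmoticum or a wet surface, while grains that shrink after plating suggest a concentrated or dried plate. Try 15, 20 and 25% sucrose with 100 mg per litre boric acid, 300 mg per litre calcium nitrate and 0.7 to 1% agar, at about pH 6. Use one batch at room temperature with no condensation, and incubate in a humid box at 22 to 25 °C for 30 to 60 minutes. If bursting persists, try maltose or raffinose in place of sucrose.

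You can separate these causes in a morning by plating parent pollen immediately and after 5 and 15 minutes in a tube, across the three sugar levels. If even fresh pollen is poor, check for glasshouse heat or drought around meiosis, a week or two before heading.

Once the parent repeatedly gives about 50% or better, test at least four plants per line over three days. Count 200 grains per plate, with the parent alongside, and score burst and shrunken grains separately.

Real sterility remains possible in the lines at zero, particularly any full MTP1 knockouts, whose anthers can accumulate toxic zinc even in ordinary compost. Stain pollen from mature, undehisced anthers with iodine, since empty grains there can't be blamed on your plates. Bag a few ears now as well, because seed set gives you an answer even if the assay stays erratic.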